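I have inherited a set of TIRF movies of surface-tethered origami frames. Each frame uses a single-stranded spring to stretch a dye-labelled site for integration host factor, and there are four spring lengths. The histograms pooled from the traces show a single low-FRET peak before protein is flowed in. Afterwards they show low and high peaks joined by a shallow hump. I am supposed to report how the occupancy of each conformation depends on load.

The usual analysis would fit three free Gaussians and call the hump partly bent DNA, since it arrives with the protein. But anything caused jointly by protein and frame would arrive then too, however reproducible it is and however well it fits.

So my first job is to tether the same labelled duplex without a frame and add protein. I need duplex and frame, each with and without protein, using the same surface chemistry, buffer, concentrations and trace selection. The duplex will locate the straight and bent peaks. I will also cut the spring to get a frame with no load, and compare another site and another bending protein, each with its own duplex reference.

If the hump is missing from the duplexes but runs through all the frame samples containing protein, including the slack one, I will treat it as carrier-associated background. Protein-free histograms then get one Gaussian. The rest get straight and bent Gaussians plus a middle one of fixed area, taken from normalised histograms whose outer peaks are well apart. Dropping that component could distort the main peaks, and letting it float could swallow real signal.

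Occupancy is then f = A_bent/(A_bent + A_unbent). Counting a background share m as bent would add m(1 − f), mostly where bending is rare, and flatten the load dependence. I will inspect residuals at every load, vary the fixed area over a plausible range, and report the component and controls without calling it a conformation.

If the duplex shows the hump, or it tracks load or added factors, I must leave it free and examine dye effects, a true intermediate, or dwell times around or below the camera exposure. Position alone settles nothing, since bent DNA can have middling FRET. The cause of such background is unknown, so only my controls can establish whether these tethered frames have it.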